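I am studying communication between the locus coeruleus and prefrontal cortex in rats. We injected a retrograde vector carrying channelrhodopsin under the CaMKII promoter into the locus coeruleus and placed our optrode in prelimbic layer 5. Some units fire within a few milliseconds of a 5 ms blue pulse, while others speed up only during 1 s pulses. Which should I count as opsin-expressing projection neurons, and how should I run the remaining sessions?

Count only units with prompt, reliable, precisely timed responses to brief pulses.

Accepting slow responders makes sense when you record within the locus coeruleus and opsin is confined to noradrenergic cells. Those cells charge slowly and appear to inhibit their neighbours, although reports are mixed and that needs checking in each preparation. Your electrode is in cortex, where labelled pyramidal cells excite other neurons. A unit with no opsin can easily accelerate during a second of light, so the conventional criteria apply.

1. Record a couple of minutes of baseline. Check isolation and refractory periods, and save each unit's average spontaneous waveform.
2. Deliver about fifty pulses of 2–5 ms, a few seconds apart. Pilot the power and use the lowest that gives reliable responses, to limit network recruitment.
3. Measure first-spike latency, jitter and spike probability, and confirm that early spiking exceeds that in matched baseline windows. Reasonable starting limits are latency below about 5 ms, jitter around 1 ms or less, and spikes on most trials. Fix your limits before the main analysis.
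4. Give short trains at about 20 Hz. Directly driven cells should generally follow with fairly stable timing.
5. Compare evoked and spontaneous waveforms, requiring a close match, such as a correlation above 0.9.
6. Tag units that pass all these checks. Leave those responding only to long pulses out of the identified group. Some may express weakly, but their rate increase cannot distinguish that from synaptic drive.
7. Verify the injection site, cortical expression and electrode track histologically, and test for light artefacts in opsin-free animals.

Where a conclusion rests on a particular cell, stimulate its axon near the locus coeruleus and test for collision with spontaneous spikes. Remember also that labelling is incomplete, so untagged units may still project there.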